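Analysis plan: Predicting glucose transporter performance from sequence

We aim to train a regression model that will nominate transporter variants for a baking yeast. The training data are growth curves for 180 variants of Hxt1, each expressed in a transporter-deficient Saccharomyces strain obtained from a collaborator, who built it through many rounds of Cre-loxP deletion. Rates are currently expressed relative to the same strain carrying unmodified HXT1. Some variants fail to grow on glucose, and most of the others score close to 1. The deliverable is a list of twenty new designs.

Model fitting will wait until we know that the growth rates reflect transport. Repeated Cre-loxP deletion can rearrange chromosomes. If the resulting damage limits growth, all adequate variants will stop at the same rate as HXT1. Dividing by that control conceals the problem, and the model would learn little beyond which variants are dead.

1. We will grow the wild-type parent, the host with empty vector and the host with HXT1 in the same glucose medium. Each rate, µ, will be the exponential-phase slope of ln(OD) against time.

2. We will calculate recovery as µ(HXT1 rescue)/µ(wild type). Low recovery, together with the clustering already seen, will mark the host as suspect. We set no fixed threshold, because expression, plasmid burden and reliance on a single transporter can also lower recovery. A host that recovers well and separates weak from strong transporters will be kept.

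3. A suspect host will be replaced. We will use Cas9 to make only the required deletions in a healthy parent, preferably the baking background, maintain it on a permissive carbon source, and cure the guide plasmids. Repairing one suspected lesion could leave others behind, and confirming the deletions by PCR would not exclude damage elsewhere.

4. We will repeat the controls in the new host. Background damage is only a hypothesis at present, and better recovery with the same plasmid would support it.

5. We will remeasure all 180 variants in the validated host. Rescaling the old values cannot restore differences that growth never registered. Any remaining cluster will be examined with direct uptake assays.

6. We will then train the model, assess it on held-out variants and nominate twenty designs. These will be tested for fermentation products and by-products at the intended copy number, where their order may change.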